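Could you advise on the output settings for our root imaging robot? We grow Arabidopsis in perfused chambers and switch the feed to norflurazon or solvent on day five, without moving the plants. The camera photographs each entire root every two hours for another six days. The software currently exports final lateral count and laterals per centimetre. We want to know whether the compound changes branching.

Split every root at its tip position when the feed changed, and export counts and lengths for both segments over time. Switching the feed amounts to a transfer. Inhibiting phytoene desaturase adds laterals on existing root, apparently through a brief auxin rise, while suppressing them on subsequent growth. Totals can therefore cancel, density also reflects shortening, and counting only new growth misses the gain.

Compare each segment with its solvent equivalent around days three to four. A higher count on the older segment is real induction. That timing comes from plates, so check it against your frames.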